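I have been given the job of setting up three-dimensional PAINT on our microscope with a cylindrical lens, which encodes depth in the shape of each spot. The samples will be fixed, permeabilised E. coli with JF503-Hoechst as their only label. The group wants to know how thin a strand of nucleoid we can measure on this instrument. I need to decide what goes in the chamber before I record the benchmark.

A quick benchmark in PBS would understate what we can resolve, and I might blame the optics for blur that comes partly from dim spots. The cylindrical lens spreads the light out, and fitting both position and shape depends on having enough photons.

This probe is brighter in these cells in Tris with cysteamine (MEA). In ordinary imaging that means about a third less localisation uncertainty, though I will take our depth precision from our own data. Binding times are similar in the two buffers, so 20–30 ms exposures still suit.

I need fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, with the pH set to 8.0 after the MEA dissolves. I won't simplify it, since any of pH, salt, Tris or MEA could supply the gain. There is no photoactivatable protein here for the thiol to harm.

I will titrate up from 400 pM, stopping before the elongated spots overlap, and record the benchmark in the complete recipe, merging consecutive localisations before I measure strand widths.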